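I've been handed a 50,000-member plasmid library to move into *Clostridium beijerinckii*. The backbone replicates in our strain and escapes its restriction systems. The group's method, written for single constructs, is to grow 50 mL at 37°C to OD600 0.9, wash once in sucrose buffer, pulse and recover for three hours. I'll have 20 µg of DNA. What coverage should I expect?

I'm borrowing a harvest point from work in which one colony counted as success. Nobody would have noticed if the cells were past their best for DNA uptake, because the cost only appears when numbers matter.

In the related *C. acetobutylicum*, a similarly late harvest can give just a couple of thousand transformants per microgram. At that rate I'd get 40,000, miss nearly half the library, and risk reading absent variants as unfit ones. In that species, harvesting at OD600 0.2–0.25, with two washes, DMSO and longer recovery, can give about a thousand times more or better. The mechanism is untested and results differ among labs, so for my organism this is only a suspicion. I can't predict coverage without measuring it.

I'll run a pilot with the empty backbone, harvesting at OD600 0.2, 0.5 and 0.9. The earliest harvest needs about five times the usual volume, so 250 mL. I'll wash every sample twice in cold anaerobic buffer, adjust all to the same final cell concentration and give each four hours of recovery. Dilution plates should show whether younger cells do better. I'll commit the library once a condition gives at least 25,000 transformants/µg, which is nominally tenfold coverage.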